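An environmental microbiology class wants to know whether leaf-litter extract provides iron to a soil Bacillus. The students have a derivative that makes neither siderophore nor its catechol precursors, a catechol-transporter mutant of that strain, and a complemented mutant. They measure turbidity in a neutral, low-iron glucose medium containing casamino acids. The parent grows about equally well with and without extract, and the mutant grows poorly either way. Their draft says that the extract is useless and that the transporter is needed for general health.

**1. What else could explain both observations?**

The wells without extract may already contain an iron carrier. Commercial casamino acids can include catechol-like compounds, which would supply the parent while leaving the mutant short of iron. The mutant would look sickly, and the parent would have little to gain from the extract. Treating the supplement with Chelex would not settle the matter, since the resin removes metals and may leave organic ligands behind.

The evidence for this effect comes from staphylococci, and the active compound is unidentified. A Bacillus transporter might not recognize it, so the class must test the possibility.

**2. How should the students test it?**

They should omit the extract and grow washed parent and mutant cells in medium with and without casamino acids, splitting each condition so that half receives about 20 µM FeCl₃. The medium should stay near neutral, because acidity can let ferrous iron uptake bypass the transporter.

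A hidden ligand is likely if the supplement preferentially helps the parent and iron lets the mutant catch up. Recovery in the complemented strain confirms the transporter's role. If iron leaves the mutant behind, they should seek a different defect.

**3. How can they then assess the extract fairly?**

The best course is to drop the casamino acids. Should growth be inadequate even with iron, they can add filter-sterilized purified amino acids that cover any auxotrophies, using just enough for good iron-replete growth, and validate that recipe too. If the hydrolysate is unavoidable, they should keep to one lot and increase an iron-withholding agent until unaided parent growth stops but a known usable catechol still restores it.

Before proceeding, they need poor growth of parent and mutant without ligand, good growth of both with excess iron, and rescue of the parent alone by the known catechol.

Finally, they calculate ΔOD = OD with extract − OD without extract for each strain, correcting both readings against matching cell-free blanks. A positive ΔOD that falls in the mutant and recovers on complementation supports uptake through the transporter.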